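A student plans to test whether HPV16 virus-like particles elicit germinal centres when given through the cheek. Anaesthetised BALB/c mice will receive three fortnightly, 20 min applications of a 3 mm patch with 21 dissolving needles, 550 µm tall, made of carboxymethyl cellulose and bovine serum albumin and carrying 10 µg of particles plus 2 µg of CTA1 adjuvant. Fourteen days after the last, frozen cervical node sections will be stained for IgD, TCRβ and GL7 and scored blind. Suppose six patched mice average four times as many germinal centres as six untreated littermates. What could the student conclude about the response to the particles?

IgD, TCRβ and GL7 staining identifies germinal centres but does not reveal which antigen their B cells recognise. The untreated mice differ from the patched mice in every part of the treatment, so could something other than the particles give a fourfold rise?

Small punctures alone would probably have little effect two weeks later. However, these needles also deposit bovine serum albumin, a foreign protein, together with an adjuvant that is itself foreign, and they may carry oral bacteria into the tissue. Three such doses amount to an immunisation in their own right, and the resulting germinal centres could readily persist for 14 days. The particles are strongly immunogenic and may well contribute, but their share cannot be read from these counts.

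The student needs a group given identical patches containing albumin and CTA1 but no particles, ideally with labelled particles used to identify specific germinal-centre B cells. As planned, the experiment shows that the complete patch increases germinal centres, but it does not establish a response to the HPV16 particles.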